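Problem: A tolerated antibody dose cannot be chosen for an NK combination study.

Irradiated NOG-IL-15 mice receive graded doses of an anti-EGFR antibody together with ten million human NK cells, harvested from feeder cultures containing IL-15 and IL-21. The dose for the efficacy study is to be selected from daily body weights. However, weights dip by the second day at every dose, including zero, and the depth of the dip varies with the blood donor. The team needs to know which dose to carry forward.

Likely cause: Weight loss without antibody points toward the cells, which are still highly activated at harvest. Lowering the antibody dose would leave this untouched and could cost efficacy. The onset is too early for typical graft-versus-host disease, and extra washes do not reverse activation. Check plasma human IFN-γ and compare with irradiation-only mice.

Remedy: Rest the cells, then repeat the dose finding.

1. Grow more cells than you need. Forty-eight hours before injection, wash and replate them at one million per mL in RPMI with 10% serum. Withhold all cytokines from then on, since host IL-15 will support the cells after transfer.
2. Verify reduced CD69 with unchanged viability, CD16, NKp46 and NKG2D.
3. Test each donor without antibody in irradiated mice, weighing daily and observing humane endpoints. Require steady weight, little or no IFN-γ, and circulating NK cells around week three.
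4. Retitrate the antibody using a donor that passes.

If the dip remains: Extend the rest to four days or switch donors. The ideal duration and consistency across donors are not established.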